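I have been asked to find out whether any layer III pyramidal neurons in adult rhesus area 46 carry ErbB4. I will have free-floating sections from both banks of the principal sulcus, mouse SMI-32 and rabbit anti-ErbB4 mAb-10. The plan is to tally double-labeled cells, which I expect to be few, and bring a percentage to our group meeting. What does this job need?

Above all, I must get two kinds of support before calling sparse overlap pyramidal: a pyramidal soma with a dominant apical dendrite in confocal stacks, and ErbB4 overlap with an independent principal-cell marker. In area 46, SMI-32 also labels dendrites of some large multipolar ErbB4 cells, which a simple tally would count as pyramidal.

I will trace each candidate and stain separate sections with rabbit anti-neurogranin at 1:2000 and mouse anti-ErbB4 mAb-77 at 3 µg/ml. That pairing shows ErbB4 more faintly, so I should check that the large cells are still visible. It also samples different cells, and neurogranin misses some principal neurons, so a blank result cannot prove absence.

Why would these cells carry both labels? They are probably interneurons, like the wider cortical ErbB4 population, that also stain for neurofilament H. Their GABAergic identity isn't established, though, and atypical or obliquely cut excitatory neurons remain possible.

My procedure is the same under either explanation. I will write "pyramidal" if both checks support it, "multipolar neurons" if neither does, and "unresolved" if they disagree.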